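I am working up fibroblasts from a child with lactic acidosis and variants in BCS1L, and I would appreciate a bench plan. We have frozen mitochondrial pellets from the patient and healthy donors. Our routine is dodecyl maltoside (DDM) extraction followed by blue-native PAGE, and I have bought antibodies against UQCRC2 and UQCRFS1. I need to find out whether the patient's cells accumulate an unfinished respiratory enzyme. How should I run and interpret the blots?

Both of your antibodies recognise Complex III, and that settles the choice of gel. Coomassie G-250 can create false assembly intermediates from ATP synthase by dislodging F1 from Fo, which is why that enzyme is best assessed by high-resolution clear-native PAGE. Complex III is well suited to blue-native immunoblotting, so keep your routine.

1. Measure the protein in each pellet. Titrate DDM on donor material, starting at 1–2.5 g per gram of protein, and use one ratio for everyone. Unequal extraction could otherwise resemble a patient difference.
2. Solubilise for 15 minutes on ice in 1 M 6-aminocaproic acid and 50 mM bis-tris, pH 7.0, with your chosen amount of DDM. Centrifuge at 16,000 × g for 20 minutes in the cold.
3. Mix the supernatants with your normal Coomassie loading additive. Load equal protein amounts on a 3–12% gradient gel, making a duplicate set of lanes for the second antibody.
4. Run at 4°C in your standard blue-native buffers, beginning at 100 V and increasing to 200 V once the samples leave the stack.
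5. Transfer to PVDF, remove excess dye with methanol, rinse and block. Probe one set for UQCRC2 and the other for UQCRFS1. Use Complex II, detected through SDHA, as a loading reference.
6. Find the Complex III dimer near 500 kDa. From unsaturated images, divide its UQCRFS1 signal by its UQCRC2 signal, and express the patient's ratio relative to the donors on the same blots.
7. Repeat with independently grown cultures.

BCS1L inserts UQCRFS1 late in assembly, so the unfinished complex can migrate almost alongside the mature one. The subunit ratio is therefore more informative than a band shift. Retained UQCRC2 with reproducibly reduced UQCRFS1 at that position would support a defect in this last stage of Complex III maturation.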